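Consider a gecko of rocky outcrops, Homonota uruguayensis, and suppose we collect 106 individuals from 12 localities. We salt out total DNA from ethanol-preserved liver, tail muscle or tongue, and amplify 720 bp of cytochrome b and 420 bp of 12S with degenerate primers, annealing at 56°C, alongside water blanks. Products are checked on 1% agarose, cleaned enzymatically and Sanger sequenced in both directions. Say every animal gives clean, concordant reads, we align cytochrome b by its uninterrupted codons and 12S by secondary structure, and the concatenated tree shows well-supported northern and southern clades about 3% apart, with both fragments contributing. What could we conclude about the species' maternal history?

Sequencing mitochondrial genes from total DNA was established largely on mitochondria-rich vertebrate tissues. It relies on mitochondrial templates greatly outnumbering similar nuclear sequences, and on each animal carrying essentially one maternally inherited haplotype. The question is whether these gecko samples share those properties.

The main way they might not is through nuclear insertions of mitochondrial DNA. Reptiles have nucleated red cells, so blood is relatively rich in nuclear template, and degenerate primers can accept a pseudogene. Liver, muscle and tongue, however, typically carry hundreds to thousands of mitochondrial genomes per cell, and ethanol preservation and salting out retain that excess. A nuclear copy would need a large priming advantage to dominate, while substantial co-amplification would give double peaks, which are absent.

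Uninterrupted codons count against an old pseudogene, although a young one could keep its reading frame. The stronger evidence is that two separately amplified fragments support the same split. To manufacture it, nuclear copies would have to outcompete the mitochondrial template cleanly with both primer pairs, in the same animals, in just one part of the range. That is far less likely than ordinary geographic divergence in a lizard tied to scattered outcrops.

The reasonable conclusion is that the sampled geckos carry two genuine maternal lineages, northern and southern, consistent with prolonged separation and limited female-mediated exchange. A 3% divergence suggests a common ancestor very roughly one to a few million years ago, depending on the rate assumed for these two genes. Because the fragments are linked, they describe a single genealogy, so the result does not by itself establish separate species, restricted male dispersal or the cause of the split.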